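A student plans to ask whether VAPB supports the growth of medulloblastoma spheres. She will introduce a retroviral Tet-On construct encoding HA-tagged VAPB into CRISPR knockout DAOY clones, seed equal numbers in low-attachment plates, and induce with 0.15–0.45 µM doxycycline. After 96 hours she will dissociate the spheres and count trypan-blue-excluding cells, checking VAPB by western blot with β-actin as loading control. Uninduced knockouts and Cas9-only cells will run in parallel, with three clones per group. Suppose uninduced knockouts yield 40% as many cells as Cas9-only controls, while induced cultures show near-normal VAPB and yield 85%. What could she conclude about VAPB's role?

My first question is whether doxycycline could raise the counts by itself, since induced cultures receive both the drug and VAPB. It can inhibit mitochondrial translation and alter metabolism, but 0.15–0.45 µM is only about 0.07–0.2 µg/ml, below the microgram-per-millilitre range where growth effects usually become substantial. Those effects also tend to slow growth. To explain a rise from 40% to 85%, this small dose would have to more than double the yield, which I find implausible. Treating knockouts that lack the construct would check this cheaply, but I would expect little change.

Could the original deficit reflect off-target editing or clonal peculiarities? Either could contribute, but induction compares each clone with itself, so neither explains the recovery. Any leaky expression in the uninduced cells would tend to make the rescue look smaller.

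I also need to keep the claim matched to the measurement. Trypan-blue-excluding cells at 96 hours reflect the balance of division and death, including survival without attachment, so the count cannot tell me which of these improved.

If the pattern holds across the three clones, I think she can conclude that VAPB supports the net growth of DAOY cells in sphere culture, and that its loss accounts for most of the knockout defect. Near-normal amounts of HA-tagged VAPB recover 45 of the 60 lost percentage points, a rescue of about three quarters. The remaining gap is unsurprising given the time needed for induction and cell-to-cell variation in expression.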